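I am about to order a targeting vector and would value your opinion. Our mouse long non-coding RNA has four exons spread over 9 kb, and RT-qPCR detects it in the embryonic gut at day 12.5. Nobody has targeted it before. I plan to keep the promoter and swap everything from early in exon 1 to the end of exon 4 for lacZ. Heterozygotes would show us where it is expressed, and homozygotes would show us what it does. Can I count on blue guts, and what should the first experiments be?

Your design may well stain, but you cannot count on it. Removing all the RNA and reporting it faithfully can be competing goals. At Hotair, near-complete replacement from exon 1 yields the knockout phenotype without reporting expression, even with the promoter retained, whereas replacement from exon 2 reports correctly. The first exon or intron may hold necessary regulatory or splicing elements, but this is untested. One locus gives no failure rate, and exon 1 reporters often work.

1. Decide on the insertion point before ordering, since it is the hardest thing to change later. If the expression map matters most, keep exon 1 and the first intron and replace from exon 2. Do the same if a neighboring gene may share the promoter. If a sure null matters most, use your full deletion, because retained RNA could still function.

2. As you want both outcomes, build both alleles if you can, and compare their homozygous phenotypes. Give lacZ its own start codon and Kozak consensus in each.

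3. Confirm the breakpoints in the resulting mice, and label every image with its allele. Regard each reporter as unvalidated, even if targeting is perfect and the homozygotes have a gut defect.

4. Before designing figures or scoring sheets, stain about five heterozygotes per allele near embryonic day 12.5 for up to 24 hours. Include wild-type littermates and a proven lacZ line, and open the abdomen so that the substrate reaches the gut. List absence of specific staining among the possible outcomes.

5. Compare the stains with in situ hybridization in wild types of the same stage. A matching pattern validates the reporter at that age. If the control is blue and the RNA is present but heterozygotes are blank, suspect the allele. If the RNA is undetectable too, try other ages or inducing conditions.

6. Should the full deletion fail to report, keep it for phenotyping and take the map from in situ hybridization or the validated exon 2 line. Should it report faithfully, use it for both purposes.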